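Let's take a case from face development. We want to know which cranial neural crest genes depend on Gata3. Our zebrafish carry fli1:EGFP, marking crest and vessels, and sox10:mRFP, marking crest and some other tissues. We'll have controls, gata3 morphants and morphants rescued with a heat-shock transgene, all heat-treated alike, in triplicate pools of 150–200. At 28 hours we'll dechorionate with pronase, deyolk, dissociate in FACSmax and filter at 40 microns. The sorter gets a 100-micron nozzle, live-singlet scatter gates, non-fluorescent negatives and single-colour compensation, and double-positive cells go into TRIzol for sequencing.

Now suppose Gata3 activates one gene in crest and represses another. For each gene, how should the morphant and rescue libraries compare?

The comparison depends on the double-positive gate collecting much the same cells from each group. Vascular cells carry EGFP and ear placode cells carry mRFP, so either could slip in through spectral spillover or by sticking to another cell. Your single-colour compensation addresses the first route, and filtering and singlet gating address the second. To reverse a real crest response, the remaining contaminants would have to express the gene very strongly and differ in abundance or response between groups. A few percent carryover is much more likely to shrink a fold change slightly. It could matter for a gene barely expressed in crest, so a look at vascular and otic markers such as kdrl and oc90 is worthwhile.

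Knockdown might also change the crest population itself, making lost cells look like reduced expression. At 28 hours, though, you are sampling before cartilage differentiation, and sorting corrects for overall crest numbers. A large shift among crest subtypes would be needed to overturn genuine regulation, and nothing here suggests one. Heat treatment and dissociation will induce stress genes, but all groups share those steps.

I would therefore expect the straightforward pattern. The gene that Gata3 activates should be lower in morphants than in controls, and higher in rescue than in morphants. The gene that Gata3 represses should be higher in morphants than in controls, and lower in rescue than in morphants. Both should move back towards control levels, provided the heat shock leaves a few hours for protein to accumulate and transcripts to turn over. Rescue may be partial or overshoot because the transgene does not reproduce the native dose or timing. That reciprocal pattern supports Gata3 dependence in crest, although it does not by itself distinguish direct targets from downstream effects.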